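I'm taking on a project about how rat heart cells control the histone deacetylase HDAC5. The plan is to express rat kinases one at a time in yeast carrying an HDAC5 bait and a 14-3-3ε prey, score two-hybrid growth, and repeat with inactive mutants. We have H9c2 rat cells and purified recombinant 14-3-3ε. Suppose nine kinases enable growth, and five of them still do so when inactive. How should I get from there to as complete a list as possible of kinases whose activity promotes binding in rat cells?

The biggest decision is what I do with those five. Calling them negative would treat a fact about the yeast reporter, that it can do without normal kinase activity, as a fact about HDAC5 in rat cells.

Human PAK5 shows why that fails. Its dead mutant supports two-hybrid growth for estrogen receptor α and 14-3-3β. Overexpressed in HEK293 cells, though, the active kinase increases receptor phosphorylation and pull-down, while the mutant does not. That is a different pair in a different species, and I can't tell from it whether any of mine will do the same. Here is a serviceable way to find out.

First, I'll repeat the yeast assays and keep every reproducible hit, entering those that work when inactive as undetermined.

Second, I'll check which kinases bind 14-3-3ε themselves. Those that need activity in yeast and show no detectable binding go to the front of the line, and they get the same mammalian tests as the rest.

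Third, for each kinase I'll express HDAC5 in H9c2 cells with the active form, with the inactive form and with no added kinase. I'll confirm that the two forms reach similar levels, or I could mistake a difference in amount for an effect of catalysis.

Fourth, I'll immunoprecipitate HDAC5, stain for phosphoprotein and total protein, and compare the ratio of the two signals across the three conditions.

Fifth, I'll incubate separate portions of lysate with immobilized 14-3-3ε and compare how much HDAC5 comes down. An overall stain can overlook a change at a single site, so I'll run this whatever the ratio shows.

If one of the five gives more pull-down when active than when inactive, my yeast control has missed an activity-dependent effect and that kinase joins the candidate list. I'll order mammalian constructs for all nine, in both forms.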